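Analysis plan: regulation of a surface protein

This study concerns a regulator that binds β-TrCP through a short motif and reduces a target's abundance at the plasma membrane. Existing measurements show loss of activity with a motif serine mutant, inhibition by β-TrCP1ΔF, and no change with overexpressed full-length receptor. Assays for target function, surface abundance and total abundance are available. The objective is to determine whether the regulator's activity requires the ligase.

This pattern can arise whenever activity needs an accessible motif, whichever partner does the work. Mutation eliminates the site, truncated receptor masks it, and full-length receptor may occupy it too little to interfere. Existing data will therefore be reported as motif dependence.

The primary analysis will compare wild-type and mutant regulator in parental cells, cells lacking both β-TrCP paralogs, and those cells with receptor restored. Each readout will be analyzed separately, as a ratio to regulator-free cells of the same background.

We will conclude ligase dependence if knockout closes the gap between wild type and mutant and restoration reopens it. A retained gap will support a ligase-independent motif function. Wide confidence intervals will be treated as inconclusive.

Supporting siRNA experiments will require measured depletion and failure of a known ligase-dependent process. Their ratios will be compared with one and with the control-siRNA ratio. Persistence will never count as independence, since residual ligase may suffice.

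This reasoning draws on conflicting evidence for one protein, HIV-1 Vpu. Anyone applying the plan should verify the outcome in each cell line used.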